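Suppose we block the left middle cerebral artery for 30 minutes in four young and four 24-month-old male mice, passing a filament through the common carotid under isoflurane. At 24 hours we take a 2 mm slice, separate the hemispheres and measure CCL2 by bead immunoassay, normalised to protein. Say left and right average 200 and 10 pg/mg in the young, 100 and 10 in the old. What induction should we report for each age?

Dividing the ischaemic left hemisphere by the right gives 200/10, or 20-fold, in the young mice and 100/10, or 10-fold, in the old. The corresponding increases are 190 and 90 pg/mg, so on either measure the old mice show about half the response.

We should consider whether the right hemisphere is a fair baseline. It belongs to an animal that has had anaesthesia, neck surgery and a stroke, and old brains can have higher resting levels of inflammatory mediators. If CCL2 were raised on that side in the old mice alone, their ratio would shrink even with an identical response in the injured tissue. To explain a halving, however, the old right hemispheres would have to contain twice as much CCL2 as the young ones, and here both contain 10 pg/mg. The whole difference lies on the occluded side. Any general effect of the operation is also shared by the two hemispheres of each mouse, which makes the opposite side a useful reference for the local response. A small rise there would make both ratios conservative relative to an untouched brain, without removing the difference between 200 and 100 pg/mg.

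We therefore report a 20-fold induction of CCL2 in young mice and a 10-fold induction in 24-month-old mice, relative to the contralateral hemisphere at 24 hours. Alongside these we give the absolute concentrations and each animal's left-to-right ratio, since the spread among the four mice in each group determines how firmly we can state the age difference.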